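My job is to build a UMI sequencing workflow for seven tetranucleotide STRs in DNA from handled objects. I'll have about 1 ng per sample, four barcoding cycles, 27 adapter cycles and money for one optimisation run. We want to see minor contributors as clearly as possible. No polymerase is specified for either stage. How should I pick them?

I'm tempted to rank candidates by catalogue accuracy and spend the run on the longer stage. Both shortcuts substitute a convenient number for the error I care about. A rating needn't extend to errors it never counted, and a short stage can matter greatly if all later copies descend from it.

Fidelity speaks to substitutions, while my minor alleles will be buried by stutter. I could spend the budget polishing the adapter PCR and still lose contributors beneath slips made during barcoding.

Even proofreading plus a DNA-binding domain is no guide. Platinum SuperFi II and Phusion Hot Start II have both, yet the former can stutter twice as much, before or after consensus, and no one knows why. The barcoding choice can also move raw stutter more than the adapter choice.

So the run goes to barcoding candidates, on the same known single-source DNAs with one adapter enzyme. My baseline will be 0.1 U Phusion in 10 µL of its buffer, with 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine and 40–100 nM of each primer, annealing for six minutes near 59 °C. I'll check that enough reads map to the STRs, then choose on measured stutter per locus.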